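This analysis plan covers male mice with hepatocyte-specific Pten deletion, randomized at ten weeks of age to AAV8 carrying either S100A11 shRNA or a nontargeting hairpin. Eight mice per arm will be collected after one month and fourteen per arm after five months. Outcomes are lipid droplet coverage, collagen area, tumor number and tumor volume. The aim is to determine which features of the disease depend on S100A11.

At both collections, we will quantify liver S100A11 and S100A10 against controls by paralog-specific immunoblotting and RT-qPCR. Sustained knockdown can reduce S100A10 protein, a change that transcript assays and short cultures miss.

Any reduction will trigger a depletion-matched, S100A10-only knockdown arm. Published findings may not transfer, and they conflict on steatosis, so this arm will establish the direction in our colony.

Unless S100A10 is preserved or restored, we will ascribe outcomes to treatment, noting that its loss could enlarge the fibrosis benefit and, by promoting tumors, obscure protection.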